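Anyone studying the gene regulator YAP might assume that a response lost with its TEAD-binding mutant must require TEAD. The mutation also loosens association with another partner, SRF. In mammary cells, it abolishes responses that depleting TEAD actually increases.

Similarly, depleting Sec22b in dendritic cells to interrupt one delivery route can strip out a separate class of endosomes, possibly by misrouting their contents. The resulting antigen presentation defect may have two sources. In both cases, repetition would faithfully reproduce the confusion.

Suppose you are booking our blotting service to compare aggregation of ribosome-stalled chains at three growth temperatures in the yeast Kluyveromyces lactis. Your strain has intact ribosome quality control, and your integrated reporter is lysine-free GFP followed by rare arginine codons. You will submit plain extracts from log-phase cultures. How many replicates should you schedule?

Before counting samples, we ask whether an engineered tool retains the properties that you didn't mean to change, because one edit can disable several. Your substitutions target ubiquitylation, as those tools target one partner or route, but may also deplete the carrier. Every replicate could then be blank, wrongly suggesting that temperature has no effect.

In budding yeast, lysine-free GFP accumulates poorly, possibly because it misfolds. With this stall it gains aggregation-promoting CAT tails, yet plain extracts show no aggregates. Lysine-free Protein A ZZ on a ribozyme-cleaved message gives conspicuous ones. Neither outcome is assured in your species, so book a pilot with that ZZ design. Include stop-codon controls with and without lysines at each temperature, which should give similar bands. Once aggregates are visible, use their variation between independent cultures to set your replicate number.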